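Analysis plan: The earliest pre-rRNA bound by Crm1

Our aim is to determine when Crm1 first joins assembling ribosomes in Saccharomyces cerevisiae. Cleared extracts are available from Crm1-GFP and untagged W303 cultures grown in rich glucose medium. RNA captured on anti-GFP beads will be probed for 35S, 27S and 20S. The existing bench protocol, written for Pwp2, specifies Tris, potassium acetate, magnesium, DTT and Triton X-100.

A quick run could wrongly suggest that Crm1 never binds 35S, because this assembly factor buffer can reduce every Crm1-associated pre-rRNA to background.

Binding and washes will instead use the complete phosphate recipe: 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate, 0.2% NP-40, and protease and RNase inhibitors. We expect all three precursors without added Ran. As evidence is sparse, we will run both buffers on the same extract. Missing 35S is uninformative unless 27S and 20S are enriched.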